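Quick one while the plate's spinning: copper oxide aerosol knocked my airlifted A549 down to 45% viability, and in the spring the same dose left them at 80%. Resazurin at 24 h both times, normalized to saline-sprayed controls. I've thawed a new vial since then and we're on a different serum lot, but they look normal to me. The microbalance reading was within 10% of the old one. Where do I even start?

Start with the serum lot and the new vial, in that order. Either can shift copper sensitivity without changing how the cells look.

First compare raw resazurin values for your saline controls with the spring ones, since a lower signal suggests a thinner, more vulnerable layer. Then expose both sera side by side, with both cell stocks if available, after two or three passages in each serum. Match seeding density and days at the interface, and test for mycoplasma.

If neither explains it, prepare fresh particles with the spring sonication settings. Ageing changes dissolved copper, and with a saline vehicle your microbalance may be weighing mostly salt.

If the old materials are gone, run a fresh dose-response curve as your baseline, include copper sulfate as a running reference, and reserve that serum lot.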